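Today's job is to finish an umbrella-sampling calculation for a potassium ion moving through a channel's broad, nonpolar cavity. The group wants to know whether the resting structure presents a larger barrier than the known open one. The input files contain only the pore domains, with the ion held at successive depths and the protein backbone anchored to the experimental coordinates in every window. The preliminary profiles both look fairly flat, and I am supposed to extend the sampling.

Longer windows will only refine the barrier for an anchored protein. If this cavity closes by drying, the helices may have to move inward and reorient their hydrophobic residues first. The anchors forbid that, leaving the ion comfortably hydrated. A free-energy profile inherits the same bias toward openness as a simulated current.

I need new starting conformations. I will let each cavity fill for 50 ns, free the whole protein, and run at least 200 ns without a field. I will wait for water occupancy, helix separation, side-chain direction and hinge hydrogen bonding to stabilize. Any contraction must be modest, repeat across runs, leave the subunits assembled and be missing from the open reference.

Then I will rebuild the windows, retaining the ion's umbrella potential relative to the filter but no protein position restraints. Since an inserted ion can drag water along, I will measure hydration in the unbiased runs. Before calling the relaxed pore non-conducting, I also want five free microsecond replicas per structure at 300 mV in 1 M KCl to show reduced water and current.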